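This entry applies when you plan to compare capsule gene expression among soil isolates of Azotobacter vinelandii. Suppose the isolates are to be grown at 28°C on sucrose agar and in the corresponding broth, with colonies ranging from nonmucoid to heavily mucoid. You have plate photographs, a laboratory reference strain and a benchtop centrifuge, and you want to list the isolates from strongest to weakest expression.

1. Validate appearance before ranking by it. In poorly pelleting E. coli K-12 mutants grown at 30°C in LB with glycerol, the slimiest strain expresses capsule genes least in broth. That may or may not carry over to Azotobacter, but if it does, photographs will misorder your isolates.

2. Select several isolates of differing sliminess. Exclude nonmucoid ones, which can create false agreement.

3. Check pelleting, because attached polymer keeps those E. coli mutants suspended and the same here would cost you cells. Spin 1 ml at 3,300 × g for 10 minutes beside a strain that pellets well, and compare mid-depth with starting turbidity. If both clear and pellet alike, use at least that spin. Otherwise, keep the liquid, try spinning harder and longer, and verify recovery.

4. Measure a capsule gene, such as the alginate gene algD, by quantitative reverse-transcription PCR. Normalize to 16S rRNA, then to the reference strain. Match the plates' medium and temperature, and sample exponential and 24-hour cultures to catch rank changes.

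5. Compare the orders. If they agree, use plates as a rough guide for these strains and conditions. If they differ, rank by the transcript measurements.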